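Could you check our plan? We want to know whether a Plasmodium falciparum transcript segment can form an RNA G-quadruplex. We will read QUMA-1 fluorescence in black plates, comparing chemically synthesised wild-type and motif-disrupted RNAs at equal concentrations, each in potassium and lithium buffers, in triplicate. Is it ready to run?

Yes, though carrying a marker into a new system always makes me ask what else it could label. The white-cell marker CD45, for instance, also turns up on some circulating tumour cells, probably delivered by vesicles, and gets them wrongly discarded.

Such mistakes need a second bearer of the label in the sample. In fixed P. falciparum that is DNA: much of the QUMA-1 signal is DNase-sensitive, so whole-parasite intensity overstates RNA unless nuclease controls separate the two.

Your RNA is made chemically, so the wells contain neither genome nor DNA template. Run the plate as planned, without digestions. Look for stronger wild-type fluorescence in potassium than in lithium, with that gain reduced or lost when the motif is disrupted. That pattern would support the segment's capacity to fold into a quadruplex.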